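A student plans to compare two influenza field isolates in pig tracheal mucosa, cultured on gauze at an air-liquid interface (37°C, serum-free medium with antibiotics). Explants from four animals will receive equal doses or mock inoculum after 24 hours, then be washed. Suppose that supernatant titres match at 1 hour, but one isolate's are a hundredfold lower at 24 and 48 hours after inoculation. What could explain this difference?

Following the virus from the inoculum, I see it bind mucus, enter cells or leave in the wash. Matching 1-hour titres suggest similar residual input, though they don't establish equal entry.

Next it needs living cells. Could the explants be dying? Airway mucosa at an air-liquid interface generally lasts three days, and both isolates get tissue from the same animals. Shared deterioration might lower both yields, but would hardly create a hundredfold gap already present at 24 hours. Ciliary beating and histology in the mocks can check this.

Progeny must then escape mucus and gauze, survive in the medium and infect the titration cells. I doubt that gauze or decay would selectively remove 99% of one isolate. Field isolates can differ in how well they register in indicator cells, but if doses were matched in that same assay, this is largely accounted for.

My reading is that one isolate really replicates less productively in pig tracheal mucosa. Plausible causes include poorer receptor matching, weaker polymerase activity at 37°C, inefficient haemagglutinin cleavage or neuraminidase-mediated release, and greater interferon sensitivity. Titres can't distinguish these, so I would stain for nucleoprotein and compare tissue with supernatant viral RNA to separate fewer infected cells from poor release.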